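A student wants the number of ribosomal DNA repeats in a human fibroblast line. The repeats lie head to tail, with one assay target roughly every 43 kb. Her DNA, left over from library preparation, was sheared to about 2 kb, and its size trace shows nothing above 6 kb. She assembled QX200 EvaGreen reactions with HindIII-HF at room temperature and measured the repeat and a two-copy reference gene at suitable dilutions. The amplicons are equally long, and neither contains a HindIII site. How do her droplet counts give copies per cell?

Begin with molecules falling randomly into droplets. If a droplet receives an average of λ target-bearing molecules, its probability of receiving none is exp(−λ). An observed negative fraction q therefore gives λ = −ln(q).

This counts molecules, which equal copies only if each molecule carries one target. With long genomic DNA, neighboring repeats travel together unless they are cut apart. HindIII-HF may barely cut in EvaGreen Supermix at room temperature, so long DNA would require verified digestion before the two quantities could be equated.

Her fragments, however, are at most 6 kb long, while the targets are about 43 kb apart. Shearing has already separated them. The ordinary calculation holds whether or not the enzyme worked, and she needs no digestion test.

For droplet volume v and total dilution factor D, each stock concentration is C = −D ln(q)/v. Shearing destroys a small share of targets, but equally long amplicons suffer similar losses, which approximately cancel in a ratio. She should report copies per diploid cell as 2 × C(repeat)/C(reference).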